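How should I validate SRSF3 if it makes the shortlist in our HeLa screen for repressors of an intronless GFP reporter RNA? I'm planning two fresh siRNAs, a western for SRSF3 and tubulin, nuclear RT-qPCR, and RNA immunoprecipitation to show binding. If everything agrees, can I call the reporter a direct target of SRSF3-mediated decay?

Not from those results. Add RBM7, ZCCHC8 and MTR4 to your western. They make up NEXT, an adaptor for the nuclear exosome, and all three drop when SRSF3 is knocked down in HeLa cells. Depleting NEXT subunits is enough to raise intronless reporter RNA, so your siRNAs could agree and your binding could be real even if the increase were indirect.

Load equal protein and run dilutions of control lysate to judge any loss. Also measure proEXT1, a NEXT substrate, in your nuclear RNA, with knockdown of the exosome subunit RRP40 as a positive control. The usual interpretation applies only if that control raises proEXT1 and your SRSF3 siRNAs leave both proEXT1 and the three proteins unchanged.

Otherwise, start by mutating the reporter's SRSF3 sites and measuring decay in undepleted cells, though this isn't yet a proven way to separate the routes. Follow nuclear and cytoplasmic RNA, as SRSF3 also aids export of some intronless mRNAs. Until a test that preserves NEXT decides it, describe SRSF3 as a hit that may act directly, indirectly or both.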